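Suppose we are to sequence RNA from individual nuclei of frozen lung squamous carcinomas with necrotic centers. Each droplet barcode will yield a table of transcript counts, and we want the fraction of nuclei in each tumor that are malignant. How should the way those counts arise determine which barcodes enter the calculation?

Begin with what a barcode collects. It records N UMIs from nuclear-encoded genes and M from mitochondrial genes, giving a mitochondrial fraction m = M/(M + N). Nuclei contain no mitochondria, so a perfectly clean nucleus has m near zero. This motivates the conventional 5% cutoff.

However, a droplet also captures material attached to the nucleus or floating beside it. A high m can therefore mean debris with little N, or a real nucleus accompanied by plenty of M. The ratio alone cannot distinguish them.

Now let T malignant and S other nuclei be captured, and let the filter retain fractions a and b of them. The measured malignant fraction is aT/(aT + bS), which equals T/(T + S) only when a = b.

That equality cannot be assumed. In some frozen anaplastic thyroid carcinomas, most nuclei have high m, and the probably malignant ones can be scarce outside that group. For lung tumors we have to find out, which leads to these steps.

1. Correct ambient RNA, remove doublets and fix the gene and count thresholds, so that only one setting varies.
2. Analyze the data at both m ≤ 0.05 and m ≤ 0.50.
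3. Compare the extra barcodes with the rest for gene counts and intronic reads. Unspliced RNA supplies evidence of a nucleus that m cannot.
4. Compare lineage markers and inferred copy number to learn whose nuclei they are. Reject profiles with few genes, few intronic reads and no clear lineage.
5. Calculate the malignant fraction both ways. A shift exposes selective loss without explaining where M came from.

If the strict run loses many good nuclei or shifts that fraction, relax the cutoff and report both estimates. If it does neither, both runs could still miss nuclei above 50% or destroyed in preparation, so keep 5% and check the estimate against histology.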